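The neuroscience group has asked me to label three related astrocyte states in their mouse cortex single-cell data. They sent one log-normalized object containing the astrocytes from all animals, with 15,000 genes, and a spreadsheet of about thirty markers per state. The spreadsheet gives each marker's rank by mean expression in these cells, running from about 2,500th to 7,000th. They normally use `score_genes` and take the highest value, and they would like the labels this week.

Mean expression in single-cell data is strongly skewed, with a few genes spread across very high values and most packed closely together. When genes are divided into 25 equally populated bins, the top bin is therefore wide and the middle ones are narrow. A marker in that top bin may receive controls quite unlike itself, giving its list an offset large enough to merge related states. Adjusted Neighborhood Scoring deals with this by choosing a window of controls matched to each marker's mean.

Do these markers sit there? With 15,000 genes, each bin holds about 600. The most abundant marker ranks around 2,500th, several bins below the top, and the ranks come from the very cells I will score. All three lists will already draw controls of similar abundance. The source of the offset is absent, so I'll follow the group's usual procedure.

1. I keep all animals together and retain the full gene set, so that everyone shares the same controls and the spreadsheet's ranks still apply.
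2. I make sure the marker names match the object's gene names.
3. I run `score_genes` on the log-normalized values once per list, with 25 bins and a fixed seed. This gives each cell its mean marker expression minus its mean control expression.
4. I label each cell with whichever of its three scores is greatest.
5. I do my normal inspection, confirming that the scores average near zero and viewing them across clusters found without the lists.
6. I export both the labels and the underlying values, so that cells lying between states remain visible.

My covering note will say that each label identifies the best fit among the three supplied lists, which does not by itself prove that a state is present. Nothing here requires changing their scoring function.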